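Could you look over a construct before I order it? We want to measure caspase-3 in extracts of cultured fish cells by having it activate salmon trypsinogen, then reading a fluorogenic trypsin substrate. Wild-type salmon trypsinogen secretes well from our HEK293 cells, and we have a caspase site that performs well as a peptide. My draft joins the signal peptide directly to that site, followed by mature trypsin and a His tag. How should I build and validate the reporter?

Make one change before ordering: put the entire native acidic propeptide back, just upstream of the caspase site. Replacing it seems tidy, but it can affect how much activatable enzyme you obtain. You risk poorer expression and severalfold less activity, which you could easily blame on a perfectly good site.

1. Encode signal peptide, propeptide, caspase site, mature trypsin, and tag. Position the cut to release the exact mature N-terminus.
2. Express your original draft alongside it, measuring yield and activity per milligram separately. The benefit is known from very few constructs and needs checking in salmon trypsin.
3. Sample reactions with and without caspase-3 until activation levels off. At that time, divide treated Vmax by untreated Vmax to obtain your assay window.
4. Check propeptide removal on an immunoblot and sequence the new N-terminus.
5. Test extract containing a caspase inhibitor to reveal activation by other proteases, and spike active trypsin into extract to reveal inhibition.

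Enterokinase can still activate this design, so do not extend the assay to gut samples containing it.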